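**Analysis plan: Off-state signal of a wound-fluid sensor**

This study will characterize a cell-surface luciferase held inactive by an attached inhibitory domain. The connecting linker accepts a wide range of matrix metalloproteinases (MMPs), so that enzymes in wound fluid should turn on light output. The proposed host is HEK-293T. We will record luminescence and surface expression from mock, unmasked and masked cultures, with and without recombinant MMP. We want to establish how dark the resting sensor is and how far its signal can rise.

**Host.** The primary analysis will use cells deleted for MMP-2, -11, -15, -16 and -17. Ordinary HEK-293T expresses all five and can switch a broadly cleavable construct almost fully on before any sample is added. Marimastat only partly suppresses this, so inhibitor-treated cultures could still understate the sensor's range.

**Line preparation.** If no such line is available, we will electroporate Cas9 with three guides against each gene, isolate single cells by sorting, and sequence each target in each clone. The schedule allows several weeks or longer. A clone qualifies only if it produces unmasked luciferase at parental levels. All cells in the final readout will be knockouts.

**Mask control.** Before editing, we will test a sensor with an equally long linker cut by 3C protease, which the host lacks. Resting light from the MMP sensor alone will point to cellular cleavage. Resting light from both will send the inhibitory domain back for improvement.

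**Culture.** Cells will be transfected near 70% confluence, moved into Opti-MEM at 24 hours, and harvested at 48 hours.

**Interim measurements.** Until clones are ready, parental cultures will receive a marimastat dilution series starting at transfection. We will select the lowest nontoxic concentration on the background plateau and wash it away immediately before a brief digestion. These data will be labeled partially masked.

**Endpoint.** After correction for expression, leak equals (undigested − mock)/(unmasked − mock). The sensor passes if its leak matches the 3C control and digestion yields approximately unmasked luminescence. We will also tag the inhibitory domain and examine undigested material by western blot. A downward shift with loss of the tag will count as premature cutting.

**Limits.** The knockout strategy rests on little evidence, and findings elsewhere are inconsistent, so the operator must verify it for each sensor. This design will not identify which MMP causes any background.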